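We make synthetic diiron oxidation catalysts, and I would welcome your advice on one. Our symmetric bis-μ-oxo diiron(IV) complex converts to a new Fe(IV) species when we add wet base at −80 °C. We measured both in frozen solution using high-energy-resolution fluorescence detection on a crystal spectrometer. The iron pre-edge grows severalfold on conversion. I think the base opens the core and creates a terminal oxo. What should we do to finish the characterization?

Put your effort into the Fe–Fe distance and the equivalence of the irons. Base could leave both bridges intact while drawing them closer to one metal. That promotes 3d–4p mixing just as a terminal oxo does, and can make the calculated pre-edge about four times larger. Sharper detection does not remove this ambiguity. Here is how I would proceed.

1. Optimize open, symmetric closed, and asymmetric closed candidates with your full ligand and nearby solvent. Try different terminal protonation states and hydrogen bonds, because these alter the intensity.

2. Collect EXAFS on both precursor and product. A separation that stays around 2.8–3.0 Å points to intact bridges, whereas lengthening to about 3.2 Å or beyond points to opening.

3. Record the product's Mössbauer spectrum. Simulate every candidate with both of its computed isomer shifts, allowing about 0.1 mm/s uncertainty. Take the quadrupole splitting from experiment, as theory predicts it less well. A closed core distorted enough to explain your peak should have very different irons, so one sharp doublet weighs against it. A pair of doublets can come from either topology.

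4. Check the pre-edge profile, its centroid Σ(fE)/Σf, and its area kΣf, using calculated oscillator strengths f and transition energies E. Obtain k and the energy offset from known complexes measured and processed the same way. Your detection mode can weight features differently from ordinary absorption, so don't borrow a conventional calibration. Allow an area error of 10% or more.

Accept only a candidate that passes all these checks. Opening is well supported if the intense peak comes with distant, similar irons. With area alone, even one reproduced by calculation, claim just a strongly noncentrosymmetric iron site.

My numerical guides come from limited enzyme modeling. Use your own candidates to recalculate them for your ligand and spin state.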